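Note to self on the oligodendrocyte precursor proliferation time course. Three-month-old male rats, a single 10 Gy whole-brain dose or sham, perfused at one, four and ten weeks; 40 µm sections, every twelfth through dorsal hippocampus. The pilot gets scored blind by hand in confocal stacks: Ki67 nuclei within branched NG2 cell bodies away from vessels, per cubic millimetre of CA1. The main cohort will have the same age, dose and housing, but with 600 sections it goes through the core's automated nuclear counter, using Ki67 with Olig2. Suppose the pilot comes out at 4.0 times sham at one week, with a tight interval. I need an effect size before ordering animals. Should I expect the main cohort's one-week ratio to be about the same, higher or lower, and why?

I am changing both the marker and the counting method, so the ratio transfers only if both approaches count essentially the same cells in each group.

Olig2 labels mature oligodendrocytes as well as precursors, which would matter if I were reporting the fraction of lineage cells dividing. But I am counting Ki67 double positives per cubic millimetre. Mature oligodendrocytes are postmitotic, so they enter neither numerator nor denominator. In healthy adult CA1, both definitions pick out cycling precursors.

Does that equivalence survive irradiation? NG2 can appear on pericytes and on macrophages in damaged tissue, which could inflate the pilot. My scoring rule has to be tested against each of those. Distance from vessels removes pericytes, and requiring branches removes round macrophages. Neither removes the brain's resident macrophages, the microglia, which are branched and lie throughout CA1. I am relying entirely on their being NG2 negative or not dividing.

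With no destructive lesion, that might seem safe, and nothing in my design could tell me otherwise. It is only from experiment, and not much of it yet, that the assumption appears to fail. Dividing microglia can keep their branches and label for NG2 in intact brain, and they become about eight times as numerous a week after 10 Gy in rats this age. Dividing precursors in CA1 rise too, but less.

My 4.0 is therefore a blend of a steeper microglial response and a shallower precursor response. Microglia lack Olig2, so the main cohort will see only the shallower one, even with a perfect counter.

I expect a ratio below 4.0 but above sham, and am surer of the direction than the size. I will add Iba1 to Ki67 and NG2 on spare sham and irradiated pilot sections, and take my effect size for the animal order from the Iba1 negative cells alone.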